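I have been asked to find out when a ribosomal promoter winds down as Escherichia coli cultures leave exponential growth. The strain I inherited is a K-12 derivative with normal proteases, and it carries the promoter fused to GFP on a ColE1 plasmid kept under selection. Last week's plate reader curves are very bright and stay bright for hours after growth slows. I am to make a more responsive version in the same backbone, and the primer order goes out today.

Old GFP is probably hiding the decline, so I need an ssrA degradation tag. AAV, the intermediate one, is the customary choice. Is there any reason to avoid it?

I would worry if I were taking a tag characterized on plasmids and using it in a single chromosomal copy. There AAV can erase the signal even from a strong promoter, probably because the small supply of protein is destroyed before it matures. I would then start with the slower ASV, especially on mNeonGreen, which is unusually sensitive to tagging.

But mine is GFP on a multicopy plasmid, the setting that most published half-lives describe, and I have brightness to spare. I will order AAV.

Results differ between labs, so I will still measure decay beside the untagged parent and nonfluorescent cells. After confirming sensitivity, I will add chloramphenicol and spectinomycin and read every ten minutes for three hours. I will subtract background, divide by optical density, and find when the tagged to untagged ratio halves. Once the reporter follows a known shutoff, I can rerun the growth curves.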